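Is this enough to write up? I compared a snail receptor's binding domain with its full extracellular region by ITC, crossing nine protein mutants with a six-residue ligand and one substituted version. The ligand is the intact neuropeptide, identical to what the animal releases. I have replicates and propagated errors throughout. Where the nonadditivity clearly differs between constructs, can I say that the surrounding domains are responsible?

Your six residues are the complete natural ligand, measured without a dye, so yes. The worry arises with labeled fragments of longer partners, whose distal couplings can disappear once native flanks are restored, even at similar affinity. You have no flanks to restore.

Use your dissociation constants as usual: coupling is RT ln[(receptor mutant × ligand mutant)/(wild-type pair × double mutant)]. Subtract the binding domain's value from the full region's, state your sign convention, and report reproducible differences well beyond error as effects of the surrounding domains in this neuropeptide complex.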